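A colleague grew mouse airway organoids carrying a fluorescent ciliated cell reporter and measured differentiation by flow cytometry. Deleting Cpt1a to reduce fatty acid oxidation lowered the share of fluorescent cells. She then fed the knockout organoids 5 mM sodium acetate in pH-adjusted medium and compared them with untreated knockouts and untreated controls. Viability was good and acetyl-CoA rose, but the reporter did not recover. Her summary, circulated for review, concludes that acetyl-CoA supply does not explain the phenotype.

The conclusion is premature because no control organoids received acetate. At this concentration, acetate or citrate can prevent airway differentiation unaided, perhaps through feedback on fatty acid oxidation. The supplement could thus correct a shortage while imposing its own block. Neither good viability nor higher acetyl-CoA excludes that. Evidence for this effect is limited and labs report mixed results, so she should check it in her organoids.

1. Grow control and knockout organoids, each with and without acetate, from at least three independent preparations. Match sodium as well as pH, and record the reporter at day 0.

2. Read the acetate-treated controls first, since everything else depends on them. Take mean log reporter-positive fractions, with V for control, I for knockout, S for supplemented control, and B for supplemented knockout. Rescue is (B − I)/(V − I), but even a perfect bypass should reach only about (S − I)/(V − I). If that limit is near zero, label the experiment uninformative.

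3. If acetate suppresses the reporter, lower the dose until controls differentiate normally. Repeat the rescue there, and only afterward remeasure acetyl-CoA. A dose that is both harmless and effective may not exist.

4. Ask independently whether restricting cytosolic acetyl-CoA mimics the knockout. From the start of differentiation, treat separate control cultures with 2 mM benzenetricarboxylate against SLC25A1 or 60 µM SB204990 against ATP citrate lyase. These are unvalidated starting doses. Count mature cells around day 10.

5. Verify depletion, for instance by histone acetylation, because ACSS2 can compensate using acetate. Before accepting no effect, try knocking down either target or using BMS-303141. Poor differentiation in healthy organoids fits a cytosolic shortage, whereas normal differentiation despite depletion argues against one. Neither addresses the mitochondrial pool.

6. If confirmed depletion spares differentiation, explore other consequences of the deletion, including reduced protein glycosylation, whose causal role remains unproven.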